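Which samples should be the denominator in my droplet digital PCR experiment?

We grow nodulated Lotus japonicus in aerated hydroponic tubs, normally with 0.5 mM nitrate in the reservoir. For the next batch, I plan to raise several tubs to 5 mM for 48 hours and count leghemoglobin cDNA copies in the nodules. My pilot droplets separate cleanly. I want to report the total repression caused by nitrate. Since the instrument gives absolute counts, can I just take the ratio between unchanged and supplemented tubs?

Most people would divide the unchanged tubs' counts by the supplemented tubs' counts. That measures only the step from low to high nitrate. Plants nodulate well at 0.5 mM, yet two days at that level can strip away around half of a leghemoglobin transcript. Absolute counting cannot recover copies that the control plants have already lost.

The fix belongs in the reservoir. Run all tubs on nitrogen-free medium for four weeks from inoculation, letting the nodules feed the plants. For the closing 48 hours, assign replicate tubs to no addition, 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl. Pick all nodules at the same age, since Lb1 drops steeply with maturation.

Count Lb1, Lb2 and Lb3 separately, or plentiful, less sensitive Lb3 will swamp the others. Lb1 and Lb2 have almost identical coding regions, so anchor one primer in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2. Digital counts need no qPCR-style efficiency correction, but you should still divide them by the geometric mean of two stable references, such as ubiquitin and eIF4A.

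Then work out these quantities for every gene:

- Total fold repression is expression at 0 mM / expression at 5 mM.
- The fraction removed by low nitrate is f = 1 − (expression at 0.5 mM / expression at 0 mM).
- A low-nitrate baseline would show only total fold repression × (1 − f).

The KCl tubs should match those with no addition. Class 1 phytoglobin should climb at 5 mM, which helps exclude wholesale RNA loss.

My rough figure rests on limited evidence from brief exposures. To see what your usual regime does, also keep some tubs at 0.5 mM throughout. Any claim about protein or nitrogen fixation will need its own measurements.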